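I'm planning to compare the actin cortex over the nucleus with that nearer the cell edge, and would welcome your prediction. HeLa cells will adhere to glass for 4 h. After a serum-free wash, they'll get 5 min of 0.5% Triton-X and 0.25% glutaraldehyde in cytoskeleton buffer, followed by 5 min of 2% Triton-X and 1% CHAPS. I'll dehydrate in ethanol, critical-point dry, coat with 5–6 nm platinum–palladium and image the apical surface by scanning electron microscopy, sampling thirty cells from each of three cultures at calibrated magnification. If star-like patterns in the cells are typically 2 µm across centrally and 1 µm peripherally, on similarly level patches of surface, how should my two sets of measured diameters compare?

I'll follow one star from the living cortex to the measured image. First, Triton removes the membrane while glutaraldehyde crosslinks the filaments beneath it. The stronger detergent then clears remaining lipid and soluble protein. Loosely attached filament ends could be lost, shortening the arms, but fixation has already begun, and the crosslinked framework that defines the diameter should largely survive in both regions.

Next come ethanol and drying, where I expect some shrinkage. Critical-point drying avoids the worst surface-tension damage, but the cortex over the nucleus rests on a bulky, shrinkable support, whereas the thin periphery is held close to glass. Central stars could therefore contract more. To erase the difference, however, they would have to lose half their width while peripheral stars lost none. As a rough illustration, 20% central shrinkage against 10% peripheral shrinkage would give 1.6 and 0.9 µm, still a ratio of about 1.8. Shrinkage severe enough to equalize them would probably show as tearing or buckling.

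Finally, the coating adds only about 10 nm across a feature, around 1% of the smaller diameter. Projection could foreshorten tilted stars, but my comparison is between similarly level patches at calibrated magnification, so neither step appreciably favours one region.

I expect your central stars to measure about twice the diameter of the peripheral ones. Both sets may fall somewhat below their living sizes of 2 and 1 µm, and the ratio may slip slightly below two, but the difference should remain clear.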